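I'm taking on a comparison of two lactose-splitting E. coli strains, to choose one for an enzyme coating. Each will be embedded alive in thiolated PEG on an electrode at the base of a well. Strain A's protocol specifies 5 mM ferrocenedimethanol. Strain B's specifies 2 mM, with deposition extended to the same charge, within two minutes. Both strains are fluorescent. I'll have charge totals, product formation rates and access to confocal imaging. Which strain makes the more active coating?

The mediator concentration changes along with the strain. That matters because *E. coli* is trapped weakly at 2 mM and strongly at 5 mM, and equalizing charge doesn't close the gap. B could be the better catalyst and still lose because so little of it remains after rinsing. I need comparable coatings before the rates can choose a strain.

First, I'll put both strains at the same optical density in 5 mM mediator, with 50 mg/mL 4-arm thiolated PEG in phosphate buffer at pH 7.4. I'll include a contrasting fluorescent label on 0.1% of the PEG, since the bacteria can't show me gel that contains none.

Second, I'll stagger loading so every well waits equally long. Thirty minutes of settling can multiply the trapped-cell signal severalfold, which could easily pass for a strain difference.

Third, I'll deposit on indium tin oxide at +0.8 V for 60 s, expecting roughly 60 µm, and save the charge totals.

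Fourth, if anyone wants to retain B's old recipe, I'll deposit B at 2 mM to the charge of its own 5 mM run. That isolates the concentration effect within one strain.

Fifth, I'll rinse everything and measure thickness and trapped cells in confocal stacks. The weaker recipe survives only if it matches on both. If it's much worse, it needs more mediator, and I won't try to save it by stretching the run. Time is for adjusting thickness once trapping is good.

Finally, I'll assay the rinsed coatings under identical conditions and report product formation per electrode area, alongside cell counts. Counts are safer between strains than raw brightness, since their fluorescence per cell may differ.

I'll choose the strain from the coatings made at 5 mM for both.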